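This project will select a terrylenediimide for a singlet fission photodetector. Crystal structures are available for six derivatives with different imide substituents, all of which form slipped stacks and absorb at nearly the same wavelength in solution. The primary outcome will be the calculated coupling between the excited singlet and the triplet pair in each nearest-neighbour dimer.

Substituents overlying the partner's π core will be retained through the contacting atoms, at least to ethyl, in their crystal positions. In the related perylenediimides, large long-axis and small short-axis slips create contacts that can move couplings either way, up to about twofold, despite unchanged excitation energies. Hydrogen and methyl caps omit those contacts and can misrank candidates. Transfer to terrylenediimides is unestablished, so each shortened dimer's coupling will be checked against its complete counterpart at one affordable level, with caps extended as necessary. Differences comparable to the remaining error will be reported as unresolved.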